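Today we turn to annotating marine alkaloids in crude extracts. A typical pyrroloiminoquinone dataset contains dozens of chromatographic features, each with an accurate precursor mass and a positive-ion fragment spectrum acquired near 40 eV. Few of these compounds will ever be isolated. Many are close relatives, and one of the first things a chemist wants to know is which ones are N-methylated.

Remember that a molecule can expel •CH₃ or CH₄ without ever having had a methyl group. Pyrroloiminoquinones do this, apparently by rearranging their core, so counting those losses overestimates methylation. Instead, identify the compound's class and compare it with the unmethylated parent. Look for one extra CH₂, 14.0157 Da, in both the precursor and the core fragments, or match an N-methyl reference spectrum. Keep the call putative, since that carbon might sit elsewhere. Support for this approach is still limited, so check it with standards of both kinds.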